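Dear colleague,

Checks that lean on the same fragile step fall together, and their agreement gives no warning.

Consider mapping a regulatory protein on DNA by crosslinking it and retrieving it with antibodies. Occupied sites near gene starts can be missed, possibly because other proteins obstruct the process. Another survey of that kind tends to repeat the omissions, making direct targets look convincingly indirect.

Or consider naming freshwater bacteria from their ribosomal genes. If the reference alignment is slightly wrong, several tree-building methods can deliver the same wrong genus, since none questions its input. Both fields need evidence that bypasses the doubtful step. Now to your project.

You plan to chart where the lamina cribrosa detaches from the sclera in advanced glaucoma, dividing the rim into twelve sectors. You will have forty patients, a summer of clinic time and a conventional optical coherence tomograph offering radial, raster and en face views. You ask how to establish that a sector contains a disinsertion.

It will be tempting to let those views vouch for one another, but they share a detector and hence its blind spots. They are your repeated surveys and alternative trees. The doubtful step is that the instrument sees only light matching its reference polarization. Birefringent scleral collagen changes that polarization and can leave a dark band at an intact border, on multiple B-scans and en face. Your chart could gain detachments that don't exist.

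Please arrange dense rescans of suspect eyes with polarization-diversity detection and balanced reference powers. From the channel signals, reconstruct |E1 + E2|² and find your original gap, so that a mismatched slice cannot fool you. Then view that slice as |E1|² + |E2|², which is polarization-independent. Discard gaps that fill, and chart those that persist without shadowing. Mark any untested sector as a suspected defect, name the device, and state that birefringence artifact could not be excluded.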